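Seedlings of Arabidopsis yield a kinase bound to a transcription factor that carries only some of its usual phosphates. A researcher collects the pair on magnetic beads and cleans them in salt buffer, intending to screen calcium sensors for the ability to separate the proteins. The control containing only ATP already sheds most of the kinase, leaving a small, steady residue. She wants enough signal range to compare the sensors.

Incubate the cleaned beads with 10 µM ADP and 10 mM MgCl₂ before they meet ATP. The reason follows from the catalytic cycle.

Each transfer produces bound ADP, which blocks the next ATP. If a sensor works by clearing that ADP, it can act only on occupied kinase. Cleaning can vacate the site, allowing ATP to drive release unassisted.

Let E be the vacant fraction and k its release rate constant. If occupied complexes barely separate, retention in ATP is F(t) = 1 − E + E exp(−kt). After the initial drop, only 1 − E remains for a sensor to release. Refilling the sites reduces E and therefore widens the screen's range.

Accordingly, prolong loading until the drop stops shrinking. With ADP still present, compare buffer, 100 µM ATP, calcium-bound sensor, and sensor plus ATP, alongside unloaded beads. Titrate the competing nucleotides, then hold their ratio constant. Normalize retained kinase to transcription factor and to its initial value.

This reasoning may not hold for the plant enzyme. If loading leaves the curve unchanged, look for missing components.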